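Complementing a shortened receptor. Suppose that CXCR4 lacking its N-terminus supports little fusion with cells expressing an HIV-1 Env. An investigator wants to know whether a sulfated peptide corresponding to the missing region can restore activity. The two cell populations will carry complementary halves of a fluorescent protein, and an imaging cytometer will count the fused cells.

Peptide rescue can depend strongly on the incubation schedule. With truncated CCR5 and at least one Env, sulfated S22 yields severalfold more fusion when present throughout a cool hold, whereas late addition performs about like no hold. A weak result at 37°C could therefore mislead, although CXCR4 needs its own test.

Borrowing the S22 dose, add 200 μM peptide on combining the cells, hold for 2 h at 27°C, then incubate for 2 h at 37°C. Compare with direct 37°C incubation at that dose, including peptide-free wells for both. Adopt the hold only if it clearly increases peptide-dependent fusion.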